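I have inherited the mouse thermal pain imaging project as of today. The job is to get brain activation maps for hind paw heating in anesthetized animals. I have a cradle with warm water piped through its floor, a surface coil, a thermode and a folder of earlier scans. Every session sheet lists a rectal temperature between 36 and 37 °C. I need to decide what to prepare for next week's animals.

First I must get a probe between the skin and the floor, right over the pipes, with a mouse in the bore at stable core temperature. I'll use thin fiber-optic probes and calibrate them beforehand, inside the magnet too, since some underread by nearly 5 °C at 9.4 T. I also want mid-trunk and front contact readings, plus back, scalp and air, each in its own column so no hot spot gets averaged away.

Why aren't the session sheets enough? The contact's excess over core is roughly heat loss minus metabolic heat, all divided by the product of contact area and conductance per unit area. Cool air and a small patch both push it up. My mice could be lying on 44–47 °C with their backs around 35 °C. Nociceptors wake up at about 40–42 °C, and sustained input from the belly might damp the paw response through diffuse noxious inhibitory control.

If I find anything above about 39 °C, I need the animal to lose less heat. My preference is a grid suspending it inside a chamber, with floor and shell heated independently and the air near 36 °C. I'll accept that setup when rectum, back and belly all hold within about 0.5 °C of target. Then I'll compare those values with what the thermode delivers at the skin, which may be a couple of degrees below its setting.

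For the old scans, I'll recreate the cradle, coil and water settings and measure. If I can't, I'll write that skin temperature was unmeasured and could confound the results, since comparable cradles give about 35 °C dorsally and ventral hot spots of 40–47 °C, with conventional ones at the top.

I shouldn't promise stronger maps, because that is untested. The temperature evidence is thin too, and interface readings may overstate what receptors experience.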